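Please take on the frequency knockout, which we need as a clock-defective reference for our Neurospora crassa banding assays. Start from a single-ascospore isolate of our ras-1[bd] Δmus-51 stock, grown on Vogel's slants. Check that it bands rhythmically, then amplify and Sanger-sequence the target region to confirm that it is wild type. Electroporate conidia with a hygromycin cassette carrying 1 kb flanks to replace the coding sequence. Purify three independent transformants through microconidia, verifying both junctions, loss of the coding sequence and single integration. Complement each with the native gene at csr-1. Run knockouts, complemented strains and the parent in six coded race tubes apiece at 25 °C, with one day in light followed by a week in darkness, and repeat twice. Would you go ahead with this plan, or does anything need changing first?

A useful clock-defective reference must lose circadian banding because frequency is missing, so the background and each manipulation need examining for other effects on conidiation. The ras-1[bd] allele alters signalling and makes bands visible despite accumulated carbon dioxide, but leaves the core oscillator running. The mus-51 deletion impairs end joining, which favours correct targeting and should matter little in an ordinary race tube. All strains share both alleles, and the starting isolate is checked for rhythmicity.

Hygromycin selection would fail if mus-51 had itself been replaced with the same resistance gene. However, stocks intended for this procedure normally carry a different marker, and nothing stated suggests a clash. Hygromycin also inhibits translation, but it has no place in the race tube medium. Multinucleate conidia could shelter untransformed nuclei that continue to supply the protein, a risk met by microconidial purification and confirmation that the coding sequence is gone. Incidental damage from electroporation is unlikely to recur in three independent transformants.

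Insertion at csr-1 disrupts a cyclophilin, and the cyclosporin normally used for selection inhibits calcineurin in sensitive cells. That inhibition requires the very cyclophilin being removed, and the drug is absent during the assay. Rescue to the parental period would also argue directly against an important effect of the insertion site. Because the transformed strains are never crossed, repeat-induced point mutation has no opportunity to damage the introduced DNA.

The transfer from light to darkness at 25 °C should synchronise the parent and rescued strains, and a week provides enough cycles to judge them. Knockouts may still produce irregular bands, since conidiation can oscillate without this clock, but those would not imply a failed deletion and should be distinguishable from the parent's steady rhythm of roughly 22 hours.

None of these risks is strong enough to justify a change. The work should go ahead as planned, with high confidence that loss of circadian banding, reversed by complementation, will identify a suitable reference strain.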